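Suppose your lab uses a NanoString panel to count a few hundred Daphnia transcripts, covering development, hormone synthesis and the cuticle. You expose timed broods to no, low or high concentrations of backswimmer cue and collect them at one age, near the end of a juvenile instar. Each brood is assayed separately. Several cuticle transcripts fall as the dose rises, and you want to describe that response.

Now, would you fit expression against dose? Think about what else could draw that curve. Many cuticle transcripts climb before a molt. If more of your high-dose broods are running behind, you get a downward slope with no direct repression at all. Your stopwatch cannot rule that out, and changing instruments doesn't change the animals.

So read two premolt markers, kkv and nvd1, in every extract, using RT-qPCR if the panel lacks them. Lay their levels over a principal component plot. Do the broods separate into sub-stages? You have to look, because the evidence for such splits comes from just one clone.

If they do, compare doses only inside a sub-stage where those doses are replicated. Then summarize the normalized, variance-stabilized markers by their first principal component, call it phase, and ask with a likelihood-ratio test whether `~ phase + dose` beats `~ phase`. You need overlapping phases across doses to answer that. And if you care whether the cue delays molting, make phase the response in a separate analysis.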